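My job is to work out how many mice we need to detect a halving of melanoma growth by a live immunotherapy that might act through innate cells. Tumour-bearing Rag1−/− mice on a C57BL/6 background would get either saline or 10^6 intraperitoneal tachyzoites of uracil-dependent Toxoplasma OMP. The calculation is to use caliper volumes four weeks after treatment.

Any sample size I calculate assumes that treated mice reach week four, and these won't. OMP at this dose multiplies in Rag1−/− hosts and kills them in two to three weeks, even though it still requires uracil in culture. Padding the groups for attrition would only waste more animals.

I first need a tolerated regimen. I'll request about four knockouts and four wild-type controls to pilot a reduced dose for 28 days, with humane endpoints. I'll hold the main order and size the study once we have a dose that leaves them well.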